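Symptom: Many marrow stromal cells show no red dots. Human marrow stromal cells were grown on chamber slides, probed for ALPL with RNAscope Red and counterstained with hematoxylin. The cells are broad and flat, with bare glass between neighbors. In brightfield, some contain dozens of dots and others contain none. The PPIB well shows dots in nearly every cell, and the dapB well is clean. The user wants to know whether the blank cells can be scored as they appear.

Assessment: They can be scored in brightfield. Blank cells are suspect in tissue such as intact marrow, where small cells have little cytoplasm and their dark nuclei press together over the dots. There, the slide should also be viewed through a TRITC/Cy3 filter, which reveals the fluorescent red product. These cultured cells are spread out and separate, so their cytoplasm is open to inspection and that source of false negatives is absent. Uneven ALPL expression is common in stromal cultures.

Action: Follow the ordinary scoring procedure.

1. Confirm that the control wells were fixed and stained in the same run as the test wells. Widespread PPIB signal shows that RNA was preserved and that dots are visible in these cells.

2. Photograph fields at 40x in a preset pattern across each well, keeping the illumination constant. Do not choose fields by how red they look.

3. Outline every intact cell. Exclude cells that are torn, covered by debris or cut by the edge of the image.

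4. Define an acceptable dot by color and size, and set the dots-per-cell cutoff from dapB, for example at a level reached by fewer than 1% of control cells.

5. Count dots in each test cell, noting fused clusters separately. Label cells under the cutoff "not detected," since any assay can miss very low expression.

6. Divide positive cells by all scored cells for each culture. Repeat with a slightly higher and lower cutoff to check that the interpretation is stable.

7. Report that percentage and, separately, the dot counts among positive cells. Include pictures of both controls.

Resolution: A mixture of labeled and blank cells on this preparation does not indicate a fault, and no further imaging is required.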